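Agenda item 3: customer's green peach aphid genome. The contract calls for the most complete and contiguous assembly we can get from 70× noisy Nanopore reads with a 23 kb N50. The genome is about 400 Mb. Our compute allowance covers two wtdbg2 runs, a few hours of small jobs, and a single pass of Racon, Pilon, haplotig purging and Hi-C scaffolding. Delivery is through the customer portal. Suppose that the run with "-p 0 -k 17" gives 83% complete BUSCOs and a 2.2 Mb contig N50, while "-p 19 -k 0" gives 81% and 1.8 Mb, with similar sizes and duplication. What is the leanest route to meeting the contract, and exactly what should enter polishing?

I have about 28 Gb of reads, so coverage is unlikely to be limiting. The scarce resource is the single downstream pass, which means any improvement to the contigs should happen before it starts.

The two-point BUSCO gap amounts to a few dozen genes. In unpolished Nanopore assemblies, indels hide many genes that are physically present, so that difference says little. The 2.2 Mb N50 makes the first run the better backbone, but doesn't make the second redundant. One uses ordinary k-mers and the other homopolymer-compressed seeds, so they detect different overlaps and should break in partly different places. With contiguity this similar, each probably spans gaps the other leaves.

Would later steps recover those gaps anyway? Racon and Pilon mainly correct existing sequence, purging removes it, and Hi-C orders contigs without supplying the bases between them. Discarding the second run would therefore waste sequence I have already paid to assemble. Aligning two 400 Mb drafts and running quickmerge should fit within the few spare hours.

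Merging risks false joins at repeats, but long unique anchors limit that, and 23 kb reads can test the junctions. Mapping a subset of the longest reads keeps this cheap. Duplication worries me less, since an overlap merge doesn't concatenate both genomes, and purging is already scheduled. Unpolished consensus should be accurate enough for long alignments, so neither input needs polishing first.

I would merge both assemblies with quickmerge, using "-p 0 -k 17" as the backbone, requiring long unique anchors and undoing new joins that lack read support. That single merged assembly enters Racon, then Pilon, haplotig purging and Hi-C scaffolding before portal delivery. I am fairly confident of better contiguity, and less sure of a gain in completeness.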